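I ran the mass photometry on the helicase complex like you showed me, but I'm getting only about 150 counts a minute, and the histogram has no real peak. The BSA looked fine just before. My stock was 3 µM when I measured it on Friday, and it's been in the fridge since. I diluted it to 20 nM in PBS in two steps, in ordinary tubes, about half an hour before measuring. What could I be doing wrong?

Most likely the complex stuck to the tubes, since half an hour at 20 nM can lose most of it. The good BSA run suggests the instrument is fine.

Keep an intermediate of about 200 nM in storage buffer in a low-binding tube, then dilute it tenfold directly into the PBS drop and record immediately. Aim for a few thousand counts a minute.

If counts stay low, the stock may have aggregated since Friday. Spin it for 10 minutes at top speed and remeasure the supernatant's concentration. If that has dropped, use a fresh aliquot.

If counts recover but the masses are too small, the complex is dissociating, so try its usual buffer with magnesium and nucleotide, or crosslink briefly before diluting.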